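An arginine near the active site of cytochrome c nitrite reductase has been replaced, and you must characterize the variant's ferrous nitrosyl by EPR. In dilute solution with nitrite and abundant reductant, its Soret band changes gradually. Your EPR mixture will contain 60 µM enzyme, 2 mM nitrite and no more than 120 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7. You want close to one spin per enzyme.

**1. Why would this mixture alone give a weak signal, and what fixes it?**

The nitrosyl slowly loses NO, and once turnover has consumed the dye, it cannot be regenerated. Expect to miss half to two thirds of the signal. After 30 minutes of reduction, add the NO donor diethylamine NONOate to 1.8 mM, using a 20 mM anaerobic stock at pH 11 or above. Free NO drives the binding equilibrium toward full occupancy.

**2. When should you freeze?**

Freeze anaerobically after a further 60 minutes under a cap. Reduction appears to be unfavorable until the proximal ligand slowly dissociates, so extra reductant is unlikely to hurry it. The completed fraction is 1 − 2^(−t/t½). With a 30-minute half-life, ten minutes gives about a fifth, and ninety gives seven eighths.

**3. How would you know it worked?**

Compare it with a matched tube frozen before donor addition, looking for greater intensity and a similar shape. Evidence for full occupancy is limited, so double-integrate against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution.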